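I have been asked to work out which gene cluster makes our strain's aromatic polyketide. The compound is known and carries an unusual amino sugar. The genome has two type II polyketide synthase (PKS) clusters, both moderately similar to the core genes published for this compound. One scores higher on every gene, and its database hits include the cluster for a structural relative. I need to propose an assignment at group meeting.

Core PKS genes are conserved across different products, so their similarity reflects ancestry more than final structure. The real producer could lose on every gene and lack the hit to a relative. My scores therefore give me only a shortlist.

What could separate the candidates? The sugar could. I will list the enzymes it requires, search the whole genome with characterized examples using tblastn, and look for a complete set beside a glycosyltransferase.

Suppose that set lies in the weaker match, along with a ketosynthase, chain length factor and acyl carrier protein. Then I will propose that this cluster makes the whole molecule. I would be tempted to keep the higher scorer as the backbone source, but no missing function would call for it. If both clusters have the sugar genes, I will report the origin as unresolved.

Support for this reasoning is thin and results differ among labs, so I must check it in our strain. Deleting the chosen ketosynthase should abolish production, and complementation should restore it.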